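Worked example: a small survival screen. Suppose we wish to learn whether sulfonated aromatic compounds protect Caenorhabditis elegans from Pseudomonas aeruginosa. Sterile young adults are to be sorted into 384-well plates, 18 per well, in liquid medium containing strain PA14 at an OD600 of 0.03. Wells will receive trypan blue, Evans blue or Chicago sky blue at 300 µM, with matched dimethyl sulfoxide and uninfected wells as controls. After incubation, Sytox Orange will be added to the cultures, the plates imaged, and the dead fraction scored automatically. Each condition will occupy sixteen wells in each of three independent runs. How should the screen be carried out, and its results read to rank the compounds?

The score depends on dead worms fluorescing, so first ask whether they can do so in these wells. Sytox Orange emits near 570 nm, where all three blue dyes absorb strongly. Taking a rough extinction coefficient of 50,000 per molar per centimetre, 300 µM gives an absorbance of about 1.5 per millimetre, enough to remove most of the light over that distance. Trypan blue and Evans blue also enter dead cells and are routinely used to suppress fluorescence, so even worms lying on the well bottom will be dimmed.

Dead worms will therefore be scored as alive, and all three compounds will look protective whether or not they are. The solvent wells contain no dye, the uninfected wells contain few corpses, and replication merely repeats the bias.

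Run the infection as planned, adding uninfected wells with each dye and wells of heat-killed worms exposed to each dye or solvent for the same time. When roughly half to three quarters of the infected solvent controls have died, wash all wells alike and score survival by movement after a mechanical stimulus. Use Sytox after washing only if the dye-treated, heat-killed worms score as fully dead, since dye retained in carcasses may still quench it.

The Sytox results as originally planned cannot rank protection. Rank the compounds by their gain in movement-scored survival over infected solvent controls, treating the three runs as the replicates.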